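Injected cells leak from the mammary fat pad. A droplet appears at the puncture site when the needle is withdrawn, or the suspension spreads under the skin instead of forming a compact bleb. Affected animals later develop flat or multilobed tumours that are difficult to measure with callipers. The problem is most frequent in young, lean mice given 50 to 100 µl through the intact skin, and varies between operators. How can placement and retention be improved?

The likeliest cause is too much volume for a small pad, compounded by blind injections that land under the skin. Reduce the dose volume to 20 to 25 µl and inject under direct vision.

1. Use the fourth (inguinal) gland, ideally at 8 to 10 weeks or older, when the pad is larger.
2. Suspend the same cell number in 50% Matrigel, keeping the suspension and syringe on ice. Use it in every group, since it affects growth.
3. With anaesthesia, analgesia and aseptic technique, make a 3 to 5 mm incision medial to the nipple and gently lift the pad.
4. Advance a 27 to 29G needle, bevel up, about 4 to 5 mm along the pad, avoiding the lymph node.
5. Inject over 10 seconds, wait 20 to 30 seconds, then withdraw while gently pinching the track. The pad itself should swell.

If surgery is unsuitable, clip the hair, pinch up the pad and enter about 5 mm from the nipple, tunnelling into the fat beneath it.

Have each operator practise with dye on fresh cadavers and then dissect. Dye outside an unstained pad means misplacement, while overflow from a filled pad means excess volume or speed.

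Record leaks, set exclusion criteria beforehand and balance operators across groups. For existing irregular tumours, use ultrasound or final weight.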